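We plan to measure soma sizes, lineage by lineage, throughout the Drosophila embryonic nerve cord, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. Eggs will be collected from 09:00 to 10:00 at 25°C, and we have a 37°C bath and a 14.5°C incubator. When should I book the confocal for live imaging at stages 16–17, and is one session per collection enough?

Your booking depends on induction, because you want every member of a staggered series. A single trigger tends to miss members that aren't yet able to respond. Here, shocking only early would leave late-delaminating lineages underrepresented in your size data.

Flybow probably recombines only after delamination, often after the neuroblast's first division. Split each collection into two cohorts and book two sessions for the next day, allowing about 28 minutes per shock.

Shock the first at 12:30, during stages 5–8. Keep it at 14.5°C for 18 hours and at 25°C for 5.5 hours, then image around 12:30. Shock the second at 16:00, at stage 11. Give it 20 hours cold and 2 hours warm, then image around 14:30. Measure early lineages in the first session, and report that their means will often exclude the first-born neurons.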